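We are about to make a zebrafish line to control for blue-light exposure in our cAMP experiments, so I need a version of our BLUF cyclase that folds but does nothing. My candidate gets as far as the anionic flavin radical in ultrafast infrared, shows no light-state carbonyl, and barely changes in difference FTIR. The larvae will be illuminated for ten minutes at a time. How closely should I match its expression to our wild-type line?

Choosing a control from those spectra is common, but it risks giving your fish a working cyclase. Ten minutes of light can accumulate a state undetectable per flash, and difference FTIR cancels protein already active in darkness. How often this happens is unknown, so test before matching expression. Look for even a slight flavin red shift under sustained light. Regardless of the result, measure cAMP production beside wild type across ATP concentrations, both in darkness and under your larval illumination. Build the line only if both absolute rates are negligible.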